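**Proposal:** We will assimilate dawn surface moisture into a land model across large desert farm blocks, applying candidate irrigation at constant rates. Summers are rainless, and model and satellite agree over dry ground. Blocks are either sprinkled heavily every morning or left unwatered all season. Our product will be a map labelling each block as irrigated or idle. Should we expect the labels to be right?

**Review:** Storms masquerading as irrigation would be most reviewers' concern, but your summers have none. More interesting is that you hold timing to an unrealistic pattern, since a fit transfers such errors into whatever it estimates.

Morning doses can keep simulated soil wetter than the same water supplied without pause. Given that 0.01 cm³/cm³ can alter retrieved irrigation by 20% or more, your watered blocks may read about half too high, however good the correlation. Other groups' results are inconsistent, so anyone wanting volumes should test for this.

You want only two labels, though. An idle block has no watering schedule to misrepresent and stays near zero, while overestimating a heavily watered block leaves it plainly irrigated. Neither changes category. Expect the labels to hold, and make the map with constant rates as proposed.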